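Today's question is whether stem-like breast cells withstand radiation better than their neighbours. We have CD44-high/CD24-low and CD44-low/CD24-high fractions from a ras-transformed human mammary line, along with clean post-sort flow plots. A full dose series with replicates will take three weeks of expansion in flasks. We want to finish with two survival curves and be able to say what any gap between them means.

Expand both fractions as attached cultures in complete medium with 10% foetal calf serum. The base is equal parts DMEM and F12, supplemented with EGF at 10 ng/mL, insulin at 10 µg/mL and hydrocortisone at 0.5 µg/mL. Start above 99.5% purity, and both identities can last roughly a month, which covers our schedule.

Remember that a survival curve describes whatever is in the flask on irradiation day. Had we chosen serum-free mammosphere medium, the attached stem-like cells would be generating epithelial, CD24-high progeny within a fortnight. Their curve would describe a mixture, which could hide a real difference. The sorted non-stem cells, meanwhile, would be dying before they received any dose.

The evidence comes from one cell model, and findings elsewhere are mixed, so verify your own cultures. Repeat the CD44/CD24 stain every week and just before irradiation, setting gates with the parental line. If epithelial islands appear in the stem-like flask or its CD24 signal climbs, look at the medium before you book another sort.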